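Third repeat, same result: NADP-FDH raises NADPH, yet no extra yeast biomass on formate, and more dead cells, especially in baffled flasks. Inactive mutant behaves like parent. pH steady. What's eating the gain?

My best bet is that the extra NADPH causes enough oxidative stress to hide its own benefit. Surplus reducing power can leak to oxygen through flavoproteins or repress antioxidant defences, while formate inhibits cytochrome c oxidase and can add to the leakage. The inactive mutant argues against expression burden, and worse survival with baffles points to oxygen, though it doesn't prove it. Extra NADPH lowers oxidative stress in other settings, so check your own strain.

Run active and inactive strains in baffled and plain flasks, with and without formate, in triplicate, keeping any cosubstrate constant. Sample before death rises, staining with dihydroethidium and a compatible dead-cell dye such as SYTOX Green. Score only live cells, because dead ones give misleading oxidation signals. Stain separately with dichlorofluorescin diacetate, since dihydroethidium can miss peroxide stress. Measure colony counts, dry weight and formate consumption too, and weigh the flasks to correct for evaporation.

Add a baffled set of both strains with the radical scavenger butylated hydroxytoluene at 10 mg/L, from a 1,000-fold acetone stock, with matched solvent controls. Alternatively, use 1 to 5 mM glutathione, adjusted to medium pH, remembering that it also supplies nutrients. A hidden benefit shows as the active strain pulling ahead only when protected. Equal improvement in both means general stress relief.

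If it pulls ahead, keep FDH and overexpress cytosolic superoxide dismutase or glutathione reductase alongside it. Cytosolic catalase is another option, since it removes peroxide without a stoichiometric NADPH cost. Recheck oxidation and yield, because combinations can backfire. You can also reduce aeration, feed formate in 10 to 20 mM portions or, if stress persists, move FDH to a weaker promoter.

If oxidation was never raised, or falls while yield stays flat, carbon or ATP is probably limiting. FDH supplies electrons but releases the carbon as CO2, so biomass only rises if NADPH was limiting or costly to make. It may also divert formate from native NAD-dependent FDH, costing ATP. Compare an NAD-dependent FDH under sugar limitation, where a gain would point to energy supply. Finally, if your strain assimilates formate through the reductive glycine pathway, stronger aeration could strip the CO2 it needs. In that case, try 5 to 10% CO2.

The fallback is to give the NADPH a job. In a zwf1 deletion background, formate-dependent rescue of growth without methionine would show that your enzyme supplies usable NADPH. It may then be better spent on an NADPH-demanding product than on biomass.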